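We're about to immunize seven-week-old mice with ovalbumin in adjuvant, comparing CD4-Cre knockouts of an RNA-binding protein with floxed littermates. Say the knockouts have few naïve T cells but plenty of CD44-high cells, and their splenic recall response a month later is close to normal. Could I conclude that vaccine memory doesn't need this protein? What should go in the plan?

Genotype sorted subsets at the recall time point before concluding that. Collect naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, plus the antigen-responsive cells, and run genomic PCR distinguishing floxed from deleted alleles. Even in young mice, cells that escaped deletion can fill the CD44-high pool and make recall look normal. Efficient deletion in naïve cells does not exclude this.

If responders are fully deleted, interpret their response normally. If undeleted cells have taken over, report that the mutants failed to persist or compete.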